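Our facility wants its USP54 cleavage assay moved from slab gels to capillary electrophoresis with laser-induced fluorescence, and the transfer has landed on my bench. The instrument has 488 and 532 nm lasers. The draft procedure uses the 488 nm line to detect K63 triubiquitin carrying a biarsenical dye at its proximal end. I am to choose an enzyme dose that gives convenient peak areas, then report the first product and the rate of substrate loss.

A biarsenical excited at 488 nm points to FlAsH, and that dye impairs USP54. The interference happens in the reaction tube, so even perfectly resolved peaks would understate cleavage. If I chose the dose by peak area, I would write the artifact into the facility's procedure. Its size is not established, and extra cleanup is no guarantee, since it is unclear whether free or attached dye is to blame.

I will use the 532 nm laser and new chains bearing TAMRA–maleimide on one cysteine in the proximal ubiquitin's C-terminal tail. While those are being made, plain chains can give me a working enzyme dose and a rough rate.

One slab gel still has to come before any optimization. It will show labeled and plain chains digested side by side and stained with Coomassie, because the laser cannot see my plain control. If they agree, I can move to the capillary and assign peaks with standards. An early fluorescent monomer marks proximal cleavage, and fitting the surviving trimer fraction to exp(−k_obs·t) gives the apparent rate.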